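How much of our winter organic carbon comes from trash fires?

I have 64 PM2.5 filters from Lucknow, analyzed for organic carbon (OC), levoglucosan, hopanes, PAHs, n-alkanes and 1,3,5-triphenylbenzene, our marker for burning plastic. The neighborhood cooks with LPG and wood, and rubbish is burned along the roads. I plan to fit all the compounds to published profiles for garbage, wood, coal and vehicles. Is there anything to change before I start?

Add an LPG profile to your base run, using natural gas as a substitute if necessary. It has no unique tracer and may supply only a percent or two of OC, but it can carry substantial PAHs. Leave it out and garbage can inherit those PAHs, growing by roughly half while unapportioned OC shrinks. Triphenylbenzene cannot prevent this, because it is only one weighted constraint among many. R² and χ² may hardly move. Evidence for the size of the shift is limited, so rerun without gas and report the difference.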